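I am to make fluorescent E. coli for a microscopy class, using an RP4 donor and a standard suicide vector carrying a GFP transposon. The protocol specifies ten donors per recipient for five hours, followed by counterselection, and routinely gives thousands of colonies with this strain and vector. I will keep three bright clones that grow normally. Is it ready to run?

That is a heavy dose of one partner, and pushing a process so hard can reduce its yield. In these matings, the vector supplies no entry exclusion, so repeated contact can kill recipients. Someone building a large library would lose independent insertions, and would have reason to put trbK on the delivered DNA.

Some of my recipients may well die too. For that to matter, though, my result would have to depend on how many mutants I recover. I need three, and the routine yield of thousands already includes any killing.

I'll run the protocol unchanged, streak several bright colonies to purity, and keep three with normal growth.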